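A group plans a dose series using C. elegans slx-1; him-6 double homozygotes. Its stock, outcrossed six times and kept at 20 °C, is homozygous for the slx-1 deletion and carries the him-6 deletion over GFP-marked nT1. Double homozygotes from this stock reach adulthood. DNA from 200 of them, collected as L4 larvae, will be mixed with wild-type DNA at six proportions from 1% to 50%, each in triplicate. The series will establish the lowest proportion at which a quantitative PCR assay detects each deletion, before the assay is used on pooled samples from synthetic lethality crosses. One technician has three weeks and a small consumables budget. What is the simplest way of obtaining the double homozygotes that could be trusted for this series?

Can I simply pick non-green L4 larvae from the balanced stock? Every animal is homozygous for slx-1, so those lacking the marked nT1 should be the double homozygotes. They reach adulthood, and any lethality among their offspring is irrelevant because I collect them before they breed.

Will there be enough? With the usual marked nT1, aneuploids and balancer homozygotes die, leaving about four green heterozygotes per non-green animal. I would therefore score about 200 × 5 = 1,000 larvae. At an assumed 200 an hour, that takes 1,000/200 = 5 hours. Working three times more slowly would still fit easily into three weeks.

What if I miss some green animals, or recombination occasionally separates the marker from the wild-type allele? Suppose, pessimistically, that ten of the 200 are heterozygous. They contribute ten wild-type him-6 copies among 400, so a nominal 1% mixture contains 1% × 390/400 = 0.975% deletion. Even three times as many mistakes gives 1% × 370/400 = 0.925%. Neither matters with six levels spanning fiftyfold, and slx-1 is unaffected. Genotyping every worm would buy nothing useful.

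Could maternal rescue or background mutations mislead me? Maternal products alter phenotype, but the assay reads genotype. Unrelated mutations are unlikely to affect these short amplicons, particularly after six outcrosses.

Would I run short of DNA? Assuming equal volumes and levels of 1, 2, 5, 10, 25 and 50%, triplicates for two assays consume 0.93 × 3 × 2, or about 5.6, reactions' worth of mutant DNA. That allows 200/5.6, or about 36, worms per full reaction, each with over a thousand nuclei, which is ample even with substantial extraction losses.

So what would I do? I would hand-pick 200 GFP-negative L4 larvae under a fluorescence dissecting microscope and extract them as one pool. I am confident that this will be pure enough for the series.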